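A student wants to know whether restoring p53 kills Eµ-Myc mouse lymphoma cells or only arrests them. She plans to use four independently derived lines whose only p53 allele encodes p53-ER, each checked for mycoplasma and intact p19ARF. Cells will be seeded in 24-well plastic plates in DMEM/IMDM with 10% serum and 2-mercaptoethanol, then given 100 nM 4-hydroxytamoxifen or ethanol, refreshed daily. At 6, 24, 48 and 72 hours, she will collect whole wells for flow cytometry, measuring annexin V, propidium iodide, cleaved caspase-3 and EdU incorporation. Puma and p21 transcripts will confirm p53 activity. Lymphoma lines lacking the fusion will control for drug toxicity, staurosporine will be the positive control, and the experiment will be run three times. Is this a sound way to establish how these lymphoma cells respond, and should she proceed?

Telling death from arrest depends on catching the dying cells, so let's look there first. With adherent cultures, washing can discard the dead fraction and leave survivors that look merely arrested. These lymphoma cells grow in suspension and she collects whole wells, which largely avoids that loss. They can also die within hours and break up, but the six-hour sample should catch early annexin V and caspase-3 signals, while later samples and EdU show whether survivors keep cycling.

Next we should ask whether the switch has what it needs. Hydroxytamoxifen makes p53-ER available to work, but an upstream signal must still stabilize it. In these cells, Myc supplies that signal through p19ARF, which she has checked. There is no second p53 allele to confuse matters, and Puma and p21 induction will show whether the fusion responds. Could oestrogens in serum or phenol red activate it early? The modified receptor domain normally used in this fusion responds poorly to them, so substantial leakiness is unlikely.

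Could the culture itself push the cells towards death? Myc-driven lymphomas are sensitive to crowding and stress, but this medium with mercaptoethanol is appropriate, and the ethanol wells reveal background death at every time point. The drug dose is low, and lines lacking the fusion test its toxicity directly. Staurosporine confirms that the death assays work, while four independent lines guard against an oddity of one tumour. Plastic wells do lack the survival signals and immune cells of a lymph node, which would matter for predicting tumour regression in a mouse. Her question, however, concerns the cells' own response, and apoptosis in these cells needs neither tissue structure nor immune help.

She should go ahead as planned. I am fairly confident that none of these risks would reverse the answer. Early caspase activation and annexin V staining, followed by propidium iodide uptake, would indicate killing, whereas sustained viability with loss of EdU incorporation would indicate arrest under these culture conditions.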